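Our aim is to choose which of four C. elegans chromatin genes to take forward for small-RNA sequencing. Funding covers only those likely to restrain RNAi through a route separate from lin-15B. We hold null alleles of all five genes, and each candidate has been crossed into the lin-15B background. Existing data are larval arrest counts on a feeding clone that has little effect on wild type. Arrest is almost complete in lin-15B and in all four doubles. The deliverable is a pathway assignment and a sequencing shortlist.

No assignment will be made from the existing counts, because a saturated assay cannot show enhancement. Overdiluted food would be equally misleading: every strain could develop normally, and independent genes would be dropped from the shortlist. That can happen even at half strength, since arrest on a weak clone may barely clear a steep threshold.

We will first feed lin-15B density-matched mixtures in which RNAi volume divided by total volume is 1.00, 0.85, 0.75, 0.67 or 0.50, the remainder being empty vector. The working dose will be the largest fraction leaving about 5–20% arrest. This range is inferred from sparse evidence, so we will add intermediate fractions if the response drops abruptly, and lower ones only if it persists at 0.50.

Each double will then be scored beside both parents on one plate batch at 20°C, with vector-only controls. Runs with all strains at the floor or ceiling will be repeated at an adjusted dose. A gene will be provisionally assigned to a separate pathway, and sequenced, if its double exceeds both parents here and on a second weak clone.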